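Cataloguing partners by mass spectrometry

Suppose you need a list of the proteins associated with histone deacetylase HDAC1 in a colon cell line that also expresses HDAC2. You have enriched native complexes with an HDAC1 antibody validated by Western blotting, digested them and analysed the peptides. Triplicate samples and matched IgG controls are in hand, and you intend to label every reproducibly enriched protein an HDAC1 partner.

Enrichment over IgG identifies whatever the antibody collects. If it recognises native HDAC2, that protein's partners will be reproducibly enriched too. Western validation cannot exclude this, because it tests unfolded proteins.

First examine input, IgG and enriched samples for peptides unique to each deacetylase, since shared peptides cannot distinguish them. Finding HDAC2 on the beads is ambiguous, as it can occupy the same complexes as HDAC1.

The essential experiment is therefore an identical purification from HDAC1-knockout cells, with its own IgG control. If HDAC2 and a candidate fall to background while remaining in the input, that candidate's recovery depends on HDAC1. If both stay enriched, the antibody cross-reacts and the candidate cannot yet be assigned to either paralog. Resolve such entries by purifying each tagged paralog separately at similar expression.

Measure HDAC2 in both inputs as well, because it often rises when HDAC1 is lost. The knockout signal therefore cannot simply be subtracted to calculate HDAC1's share of a partner.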